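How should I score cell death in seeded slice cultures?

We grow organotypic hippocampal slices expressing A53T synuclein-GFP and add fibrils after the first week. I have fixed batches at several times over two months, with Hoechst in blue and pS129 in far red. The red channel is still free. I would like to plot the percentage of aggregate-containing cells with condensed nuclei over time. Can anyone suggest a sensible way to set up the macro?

Best answer: Build your object mask from GFP alone, and make pS129 a column in the results table. Many macros intersect the two masks, but in seeded synuclein-GFP mouse brain, a minority of inclusions are pS129-negative and their cells are often pyknotic. An intersection therefore deletes deaths preferentially. That link is only qualitative and may differ in slices, so compare condensation in your own positive and negative objects.

Tune the mask until it rejects diffuse somata and synaptic puncta in unseeded slices. Leave circularity unrestricted, because inclusions can be flame-shaped. Link objects to nuclei in 3D, classify the nuclei, and only then measure far red. Plot condensed-nucleus cells with an inclusion over all cells with an inclusion, summarized by donor animal.

Dead tissue can autofluoresce, so confirm the negative objects with anti-GFP in spare slices. Ubiquitin and cleaved caspase-3 staining can support aggregation and death, respectively.

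Use your free channel for GFAP, NeuN and Iba1 in sister slices, and draw separate curves. Astrocytes with inclusions can outlast neurons by months, pulling a combined curve downward.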